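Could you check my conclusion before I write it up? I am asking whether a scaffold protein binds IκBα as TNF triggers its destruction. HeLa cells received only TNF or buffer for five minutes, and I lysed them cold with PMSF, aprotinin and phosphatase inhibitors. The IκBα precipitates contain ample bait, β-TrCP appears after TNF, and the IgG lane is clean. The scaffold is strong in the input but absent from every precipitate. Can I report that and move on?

Yes. A negative needs an extra test when it comes only from cells given a proteasome inhibitor, which can weaken a real interaction even as bait and control bands improve. Your cells received just a brief stimulus, and the additives in your lysis buffer are routine protection for the extract, so that concern does not apply. Show the input, IgG, bait and β-TrCP blots beside the scaffold blot. Report that no association was detected at rest or after five minutes of TNF under these lysis conditions, and proceed to your next candidate.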